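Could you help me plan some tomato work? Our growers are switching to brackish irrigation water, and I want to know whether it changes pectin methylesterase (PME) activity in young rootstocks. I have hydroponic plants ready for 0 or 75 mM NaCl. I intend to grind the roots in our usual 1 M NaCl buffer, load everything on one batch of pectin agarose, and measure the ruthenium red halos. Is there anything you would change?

I would change the buffer and the gels, and add a wall measurement. Salt probably acts by stimulating PME that is already present. Your buffer would salt every sample, and a shared gel would then hide any difference caused by the ions in the roots.

First, switch to 500 mM KCl and make at least three independent extracts per group.

Second, and most importantly, pour gels with 0, 25, 75 and 100 mM added NaCl. Put each extract on all four, at 5 µg protein in equal buffer volumes, beside a boiled portion. Incubate overnight at 37°C and stain. Halos that grow with salt for a given extract indicate direct activation. Remember that a sodium phosphate gel contributes sodium of its own.

Third, keep your planned comparison on plain gels, which will catch any change in extractable activity.

Finally, harvest roots at 24 hours and dot-blot their pectin at equal sugar loading with 2F4 and LM18. Stronger binding after salt points to de-esterification in the plant.

This reasoning comes from Arabidopsis seedlings, so let these three comparisons tell you whether tomato behaves likewise.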